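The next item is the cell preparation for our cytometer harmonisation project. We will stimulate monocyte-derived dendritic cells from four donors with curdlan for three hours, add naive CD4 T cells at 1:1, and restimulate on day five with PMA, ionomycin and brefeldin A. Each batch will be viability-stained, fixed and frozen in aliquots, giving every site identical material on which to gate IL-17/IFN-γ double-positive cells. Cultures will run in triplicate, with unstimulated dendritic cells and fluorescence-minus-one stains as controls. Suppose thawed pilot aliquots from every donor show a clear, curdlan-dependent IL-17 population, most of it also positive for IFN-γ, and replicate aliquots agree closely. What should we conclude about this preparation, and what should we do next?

A mostly double-positive IL-17 population is a little surprising after five days, since human naive CD4 cells are hard to push towards that state. If our input contained one percent memory cells, four or five divisions could expand them enough to supply the whole population. Curdlan dependence would not exclude that, because activated dendritic cells also favour memory Th17 responses. We therefore cannot be sure where these cells came from. But the sites only need identical cells to gate, and a memory-derived cell serves just as well.

False double positives would matter more. Could they be an IL-17 cell stuck to an IFN-γ cell? Doublets at a typical few percent of events could hardly account for most of the IL-17 population. Spillover should show up in our fluorescence-minus-one stains, and sticky dead cells are excluded by the viability dye applied before fixation. Freezing damage and uneven dispensing have been tested directly, since the pilot aliquots were thawed and agreed closely.

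Are there enough events? Even if double positives were only one percent of CD4 cells, acquiring 50,000 would give us 500, with a relative counting error near 4.5 percent. That is probably well below the differences between sites that we would want to correct, and our replicate agreement points the same way. Donors may differ severalfold, but every site receives every batch, so this simply gives us a useful range of frequencies.

We can conclude with reasonable confidence that the preparation is fit for harmonisation, although it does not establish differentiation from naive cells. We should make the batches as planned, freeze the aliquots and send them to the sites.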